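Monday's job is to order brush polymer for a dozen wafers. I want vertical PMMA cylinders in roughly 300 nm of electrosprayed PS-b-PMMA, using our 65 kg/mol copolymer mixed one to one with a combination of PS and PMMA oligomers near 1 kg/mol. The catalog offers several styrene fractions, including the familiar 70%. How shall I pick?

With this much very short homopolymer, I can't rely on the neat copolymer's 70% rule. In thick sprayed blends like mine, well-ordered cylinders lie horizontally on nearly that brush, although blending isn't established as the reason. I'll buy a small amount as a first guess, then spray and anneal my actual blend on a chip. GISAXS and SEM of a cleaved edge will show the orientation below the surface. If it's wrong, I'll try other fractions. The dozen wafers get a brush only after I've seen cylinders standing all the way through on it.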